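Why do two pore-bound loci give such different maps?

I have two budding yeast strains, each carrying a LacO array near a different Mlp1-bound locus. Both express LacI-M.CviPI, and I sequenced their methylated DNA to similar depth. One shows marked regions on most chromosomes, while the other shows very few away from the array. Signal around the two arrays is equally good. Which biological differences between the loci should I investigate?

Before turning to biology, measure how far each array lies from its nearest Mlp1 peak, looking left and right. An array within roughly 3 kb of a pore attachment site picks up far fewer long-distance contacts than one 6–9 kb away. The gap ranges from several-fold to more than tenfold, so it could account for your whole difference.

The likely reason is reach. DNA next to the attachment is held fairly still, while DNA farther along sweeps a larger volume, and the enzyme leaves lasting marks on what it meets. Neighboring DNA is reachable in both cases, which is why matching local signals cannot establish matching sensitivity.

If the sparse strain has the closer array, remake it at 7–9 kb and make sure the other strain has similar spacing. Then recount partners beyond 30 kb or on other chromosomes, using identical thresholds against an enzyme-only control. State the spacing beside each total.

Restricted motion is an inference, and the insertion's surroundings may contribute. A difference that persists across a couple of distance-matched insertions is worth pursuing biologically.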